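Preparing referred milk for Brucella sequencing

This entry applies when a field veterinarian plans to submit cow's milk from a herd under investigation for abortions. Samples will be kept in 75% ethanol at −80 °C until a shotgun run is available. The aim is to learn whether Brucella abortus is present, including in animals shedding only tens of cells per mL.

1. Assign the sample to host DNA depletion with HostZERO. This choice matters most, because extracting everything can leave a handful of Brucella reads lost among bovine ones. The kit opens animal cells and digests accessible DNA. Ethanol storage is no reason to skip it: B. abortus in cow's milk is still detectable afterwards at a few tens of cells per mL.

2. Maintain the containment required for Brucella until the material is inactivated, because infected milk is a hazard to staff.

3. Put aside an untreated aliquot if the veterinarian also wants a community profile or resistance genes. Depletion can remove some families and genes. Requests for the cow's own DNA or free DNA need total extraction.

4. Mix the tube and withdraw the equivalent of 1 mL of milk. Allow for the preservative, or you will process too few cells. One part milk to three parts absolute ethanol means taking about 4 mL.

5. Centrifuge at 16,000 × g, remove the liquid, and resuspend in 200 µL of PBS. This collects the cells and takes them out of the ethanol.

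6. Follow the kit instructions, bead beating for 3 minutes at 50 Hz in a precooled mill. The beads release bacterial DNA once host DNA has been digested, and cooling limits heating.

7. Carry target-free milk and kit blanks through to sequencing. Hands-on experience is that DNA from the kit can pass for enriched Pseudomonadaceae, so consult the blanks before believing such a gain.

8. Interpret reads as evidence of presence, since detection can coexist with poor recovery. The roughly tenfold to thousandfold rise in read share applies to raw milk. Ethanol-stored milk has no direct sequencing comparison against total extraction or fresh samples. Report Brucella as detected when its reads stand clearly above the controls.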